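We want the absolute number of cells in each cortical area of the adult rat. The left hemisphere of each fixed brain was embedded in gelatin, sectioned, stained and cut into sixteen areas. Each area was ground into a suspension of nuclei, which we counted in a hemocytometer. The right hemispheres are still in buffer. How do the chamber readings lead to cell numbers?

The natural first move is to multiply concentration by volume and add up the areas. That gives the nuclei that reached the homogenizer. If an area held N cells and a fraction r survived cutting, trimming and transfer, its count is c = rN. Finely divided mouse cortex can come out 25-30% short, with no washes and nothing visibly left behind.

To find r, count the right cortex unsectioned, matching its outer borders and white matter treatment to the left. Call this total T. If the hemispheres are symmetric and all areas lose the same proportion, Σc = rT. It follows that

F = 1/r = T/Σc, and N = F × c.

Apply each rat's own F before averaging, check that the factors are similar, and report them with the raw counts. The corrected sum must equal T, so validation requires comparing T with independent counts of the same structure. Selective loss remains uncorrected.

A factor near 1.4 is a fallback for similar mouse preparations, but the larger rat brain needs its own measurement.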